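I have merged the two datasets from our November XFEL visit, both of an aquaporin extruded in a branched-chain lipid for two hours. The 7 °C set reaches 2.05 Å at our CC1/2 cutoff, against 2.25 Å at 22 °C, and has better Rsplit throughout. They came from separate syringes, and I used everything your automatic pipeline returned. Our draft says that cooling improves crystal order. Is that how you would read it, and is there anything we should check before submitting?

I wouldn't claim that yet. My first suspicion is that the 7 °C set contains more indexed patterns, since Rsplit falls roughly as one over the square root of their number and the CC1/2 cutoff moves outwards too. Equal collection times can give very different counts. Cold cubic phase can stiffen, extrude wider and form lumps under the pulses instead of breaking off, putting more crystals in the beam. Check for a wider stream on any beam-on video, and for more hits but a smaller fraction of them indexed, as lattices overlap.

Randomly subsample the larger set to match the smaller several times, merge with identical settings, and compare the same resolution shells. If the gap closes, it was counting statistics. If it survives, check the following:

- Compare crystal size, batch and age between syringes, since larger crystals give more signal without better order.
- Check pulse energy and background, including any sharp lipid rings, and refine the detector geometry for each set.
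- Plot unit cells and per-crystal resolution against time. If there are bad stretches, apply one rejection rule to both sets.
- Compare Wilson B factors and per-crystal resolution distributions. Better order should give a slower intensity falloff.

Even then, temperature is confounded with syringe. The clean test is one syringe run at 22, 7 and again 22 °C, compared at matched pattern counts.

Without more beamtime, report the pattern counts and matched statistics, and write: "The 7 and 22 °C datasets extended to 2.05 and 2.25 Å, respectively. As they came from separate syringes, the difference cannot be attributed to temperature alone."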